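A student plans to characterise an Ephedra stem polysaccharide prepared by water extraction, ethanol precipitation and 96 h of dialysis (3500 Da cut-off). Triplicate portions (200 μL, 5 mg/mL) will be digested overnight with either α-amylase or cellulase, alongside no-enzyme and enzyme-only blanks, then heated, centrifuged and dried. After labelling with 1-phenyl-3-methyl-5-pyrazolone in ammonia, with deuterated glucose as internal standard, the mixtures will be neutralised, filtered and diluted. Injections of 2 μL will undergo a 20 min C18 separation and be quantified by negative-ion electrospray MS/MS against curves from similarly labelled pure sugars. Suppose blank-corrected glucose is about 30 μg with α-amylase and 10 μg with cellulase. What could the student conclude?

The student could conclude that α-amylase releases about three times as much free glucose as cellulase under these conditions. Each portion contains 1 mg of material, so the yields are about 3% and 1% by mass. Provided the enzymes have their stated specificities, this points to starch-like α-1,4-linked glucan in the preparation, together with some accessible β-1,4-linked glucan.

A plant digest could suppress or enhance ionisation relative to pure standards, but that would distort the result only if it affected glucose and its internal standard differently. Deuterated glucose undergoes the same labelling, elutes at almost the same time and experiences essentially the same conditions in the electrospray source. If the matrix halves one signal, it also halves the other, leaving their ratio unchanged. Any small residual mismatch is very unlikely to produce a threefold difference, so the measured amounts can be accepted.

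The blanks account for glucose already in the sample or supplied with the enzymes, and the long dialysis should have removed most free sugar beforehand. The corrected glucose can therefore be attributed to digestion.

These figures describe the glucose that each enzyme liberates. α-Amylase produces mainly maltose and short oligosaccharides, and cellulase can leave cellobiose, neither of which is counted as free glucose. The 3:1 ratio is thus a valid feature of the preparation's digestion profile, although it does not give the mass ratio of the two glucans.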